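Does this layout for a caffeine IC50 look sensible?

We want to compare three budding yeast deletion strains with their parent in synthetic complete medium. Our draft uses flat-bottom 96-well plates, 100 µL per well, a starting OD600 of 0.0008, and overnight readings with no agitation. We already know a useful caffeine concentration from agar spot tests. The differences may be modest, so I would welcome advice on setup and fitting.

The most valuable change is a heavier inoculum. At 0.0008, settled cells are likely to grow as isolated colonies. OD then reflects their position relative to the beam, and replicate scatter can swamp a modest strain difference. Increase the volume too, because shallow wells encourage mounds.

Combine 100 µL of log-phase cells at cuvette OD600 0.02 with 100 µL of double-strength caffeine, pipetting gently three to six times. This gives 0.01 in 200 µL. Those values are not universal, so pilot neighboring densities in quadruplicate and take the lowest with coinciding curves and uniform lawns. After a day, also inspect caffeine wells that grew. Separate colonies mean you need more cells.

Run ten twofold dilutions, beginning at twice your agar concentration. Take every OD when the untreated parent leaves exponential growth, usually at 16–20 hours, and divide by each strain's own untreated value. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with x as log10 concentration and H as slope. Avoid fitting growth rates, since strongly inhibited wells provide no usable rate.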